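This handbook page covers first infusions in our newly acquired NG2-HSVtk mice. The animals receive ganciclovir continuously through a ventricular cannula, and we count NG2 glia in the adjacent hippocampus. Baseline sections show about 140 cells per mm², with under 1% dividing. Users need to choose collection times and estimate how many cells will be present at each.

1. **Plan for possible near-total loss within two days.** NG2 glia replace dying neighbors by dividing, which probably feeds successive waves of cells into ganciclovir killing. The resting rate misses this.
2. Calculate daily micrograms as mg/ml × μl/h × 24, because dose sets the pace. The high rat dose is 240 μg daily, but mice need their own dose pilot.
3. Multiply baseline by about 0.15 for day one and under 0.01 for day two. These high-dose rat expectations provisionally give about 20 cells per mm², then one or so at most.
4. Collect at 12, 24 and 48 hours, since weekly sampling could miss the whole decline. Results differ between labs and mice may deplete less, so let these counts decide.
5. Count NG2/Olig2 double-positive cells per hemisphere, because debris and pericytes carry NG2 and the infused side loses more. A rise in Olig2-only cells suggests marker loss.
6. Give BrdU to test recruitment. Check treated wild types, pericyte coverage, barrier leakage, cytokines and neurons, because damage can extend beyond the glia.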